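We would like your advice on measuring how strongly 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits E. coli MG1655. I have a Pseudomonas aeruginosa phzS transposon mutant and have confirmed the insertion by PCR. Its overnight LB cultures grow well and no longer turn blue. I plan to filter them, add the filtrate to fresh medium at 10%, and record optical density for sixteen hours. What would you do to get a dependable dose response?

Change the producer to E. coli K-12 constitutively expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998, on a low- to medium-copy plasmid. Losing the blue pigment does not mean your mutant accumulates the precursor. Such supernatants can be nearly devoid of 5MPCA while still containing other inhibitors. Keep the frameshifted gene, as nobody should assume a deletion behaves alike.

Grow the producer overnight in shaken LB at 30 °C. Maintain selection to protect yield, and give MG1655 the empty vector so it tolerates the carryover. Treat empty-vector, phzA-G-only and intact-pathway cultures identically. Pellet for five minutes at 7,000 × g, then use a 0.22 µm filter.

Findings are not uniform across labs, so check both the new filtrate and your mutant's by positive-mode LC-MS at m/z 239.0815.

Bring every filtrate to 5 mM dithiothreitol immediately before use to boost activity. Your 10% dose is probably too low, so dilute twofold from full strength, aerate well and compare matching control dilutions. The response will reflect 5MPCA together with its red derivatives.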